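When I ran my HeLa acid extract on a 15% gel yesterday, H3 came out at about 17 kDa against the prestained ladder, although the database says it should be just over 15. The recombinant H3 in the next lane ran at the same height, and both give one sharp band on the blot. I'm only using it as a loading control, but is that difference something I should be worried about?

No, that is normal for H3, which usually runs at about 17 kDa. Histones are small and very basic, so they migrate more slowly in SDS gels than their mass predicts, and prestained ladders give only approximate sizes anyway. A single sharp band level with recombinant H3 is good confirmation that you have the right protein.

Carry on using it as your loading control. Just keep the signal in the linear range, because H3 saturates easily in acid extracts. Around 0.5 to 2 µg per lane is usually plenty, and a quick twofold dilution series will confirm that for your antibody.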